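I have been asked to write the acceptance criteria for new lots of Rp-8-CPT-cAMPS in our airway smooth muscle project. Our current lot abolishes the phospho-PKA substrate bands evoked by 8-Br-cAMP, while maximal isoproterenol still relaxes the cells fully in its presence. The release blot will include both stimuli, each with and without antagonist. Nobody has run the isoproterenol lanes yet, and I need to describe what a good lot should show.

The usual shortcut would be to specify unchanged bands because relaxation is unchanged, but that could reject good lots. Relaxation may need only one small, saturated PKA pool, whereas the blot sums many pools with less to spare. I will provisionally specify abolished analog responses and partly reduced isoproterenol responses, still above basal. Before setting numerical limits, I will run our current lot with the stimuli matched for phosphorylation, calculating inhibition as 1 − (rise over basal with antagonist)/(rise over basal without it).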